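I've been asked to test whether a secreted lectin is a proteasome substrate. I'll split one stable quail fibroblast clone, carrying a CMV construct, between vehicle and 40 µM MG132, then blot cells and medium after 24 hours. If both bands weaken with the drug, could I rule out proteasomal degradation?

Unequal transfection is the usual worry, but both arms come from one stable clone.

What bothers me is that the cells I'm treating must also manufacture my readout. If treatment slows that work, the signal drops whatever happens to the process under study. In yeast, DTT triggers recycling of the endoplasmic reticulum yet probably hinders the tag cleavage used to measure it. My equivalent of cleavage is lectin synthesis, and losing it could make me dismiss a real substrate.

So no, I couldn't. In chicken hepatoma cells, long, high-dose MG132 can lower even CMV-driven mRNA, with severalfold less protein inside and outside the cells. Nobody knows why, and in quail it's only a suspicion. I'll measure lectin mRNA in every condition I blot, checking that my reference genes hold steady. If message and protein both fall, I'll call the blot inconclusive and measure turnover with a short chase.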